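Whatever accompanies a sample can weaken the reaction that detects it. Peptides from immune cells are routinely desalted before mass spectrometry, yet polymers and detergents can come through with them. These probably hinder ionization, helping to explain why fewer peptides may be identified after cleaning.

DNA from sheep nasal swabs likewise carries something, possibly excess background DNA, that inhibits PCR. Tenfold dilution can reveal bacterial carriers that undiluted extracts miss. In both cases, a preparation step leaves a troublemaker behind.

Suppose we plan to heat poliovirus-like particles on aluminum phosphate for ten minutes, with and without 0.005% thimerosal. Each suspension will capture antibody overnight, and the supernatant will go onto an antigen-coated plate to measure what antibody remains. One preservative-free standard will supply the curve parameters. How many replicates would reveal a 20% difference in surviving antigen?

Before counting replicates, notice that some samples bring an ingredient that the standard lacks. If it dampens detection, every replicate inherits the error.

Here centrifugation is the incomplete cleanup, thimerosal the leftover, and the plate the detector. But whereas those other assays undercount, this one interprets weak color as abundant antigen, so real losses could be hidden.

Thimerosal can lower the maximum signal and change the slope even without heating, probably by affecting the coating antigen or antibody. Give each formulation its own unheated 4 °C reference, identical down to the preservative, diluted alongside it in the same run. Fix plateaus and slope from that reference only. Then check for 80–120% recovery of known dilutions and relative standard deviations within 20%, and choose the replicate number from the scatter in each formulation.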